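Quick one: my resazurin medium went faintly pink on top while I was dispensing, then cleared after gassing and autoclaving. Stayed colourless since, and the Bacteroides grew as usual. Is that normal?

Yes, that's normal. The surface picked up a little oxygen during dispensing, which turned the indicator pink, and gassing and autoclaving removed it and let the medium reduce again. With colourless medium and the usual Bacteroides growth, you can carry on using the batch.

Store it in the dark and glance at each tube before inoculating. If one turns pink and stays pink, discard it, as its stopper or seal has probably leaked.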